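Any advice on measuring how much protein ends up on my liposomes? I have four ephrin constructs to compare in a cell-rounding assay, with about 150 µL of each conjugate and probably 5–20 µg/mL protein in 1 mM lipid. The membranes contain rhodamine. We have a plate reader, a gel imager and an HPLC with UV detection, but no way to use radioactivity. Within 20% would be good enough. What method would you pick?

I'd use SDS-PAGE with SYPRO Ruby and densitometry. A 10 µL sample contains 50 to 200 ng, and electrophoresis separates the protein from interfering lipid and rhodamine.

Remove free protein first by flotation or size exclusion. Run duplicates beside 25 to 400 ng standards of each unconjugated construct, spiked with matching blank liposomes. Trim off the dye front before staining, and include any shifted conjugate bands. Within 20% is realistic.

Read rhodamine against your starting liposomes to correct for lipid recovery, and report protein per lipid.

If your imager can't read fluorescence, use colloidal Coomassie with 25 µL loads. If the bands smear, try the lipid-tolerant CBQCA plate assay with matched liposome blanks, provided your buffer and lipids lack primary amines.

If you coupled through amines, equally loaded constructs may still differ in orientation. Should one seem unexpectedly weak, check its Eph binding uncoupled, or attach all four through the same terminal tag.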